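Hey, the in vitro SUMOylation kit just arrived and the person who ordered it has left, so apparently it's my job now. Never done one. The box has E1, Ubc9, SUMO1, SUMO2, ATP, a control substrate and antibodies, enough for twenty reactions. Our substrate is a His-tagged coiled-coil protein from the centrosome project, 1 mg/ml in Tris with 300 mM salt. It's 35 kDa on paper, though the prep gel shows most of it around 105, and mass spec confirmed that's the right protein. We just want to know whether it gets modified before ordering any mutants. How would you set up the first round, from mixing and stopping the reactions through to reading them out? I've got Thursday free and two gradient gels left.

I'd run seven reactions and judge your protein against matched lanes without ATP. The 105 kDa band is probably an SDS-resistant trimer, so a high band alone won't mean SUMOylation, and modified protein could appear above either 35 or 105. A trimer may also hide SUMO from antibodies while the tag stays detectable, so try converting some to monomer.

Set up your protein with SUMO1 and with SUMO2, each with and without ATP. Add the control substrate with and without ATP, and one reaction containing both SUMOs and ATP but no substrate, which reveals enzyme conjugates and SUMO chains.

- Before Thursday, check whether the kit proteins are His-tagged. If so, borrow an antibody against your protein, since anti-His will detect them too.
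- Spin your stock for ten minutes at top speed. Mix 20 µl reactions on ice with 1 µl of protein, giving about 1.4 µM and only 15 mM added salt. Use the kit's enzyme and SUMO amounts. If there's no buffer, use 50 mM Tris pH 7.5, 5 mM magnesium chloride and 0.5 mM DTT.
- Start with ATP, typically 2 mM, and incubate for an hour at 37°C unless the manual differs.
- Stop with Laemmli buffer containing 100 mM final DTT and heat at 95°C for ten minutes. This removes SUMO from the enzymes' active sites while preserving real conjugates.
- Bring half of each of your protein's four reactions to 2× Laemmli and heat longer. Thirty minutes is a starting guess.
- Load a sixth of each original reaction per lane on each gel, including both treatments, plus untreated protein (13 lanes with ladder), and freeze the rest. Transfer the whole gels, probing one for your protein and the other for SUMO, pooling the SUMO antibodies with suitable secondaries.

A positive is an ATP-dependent band on both blots that is absent without substrate. Each SUMO adds about 15–20 kDa, so look around 50–55 and 120–125 kDa and above. Run the gels long enough to resolve that upper region.

If the kit control fails, suspect ATP or E1. If only yours is negative, check that monomer increased as the trimer disappeared. If not, incubate leftovers longer in 2× buffer, cooler if the protein degraded. Next try three-hour reactions, then an E3 ligase before ruling modification out. For persistent or crowded high bands, try dissociating the leftovers in 8 M urea sample buffer without heating.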